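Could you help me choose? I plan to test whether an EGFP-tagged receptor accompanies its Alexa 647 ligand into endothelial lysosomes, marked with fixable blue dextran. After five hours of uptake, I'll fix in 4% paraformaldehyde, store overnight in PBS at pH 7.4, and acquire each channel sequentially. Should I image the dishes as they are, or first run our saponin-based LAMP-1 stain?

Bleed-through is the usual worry, but sequential acquisition of such well-separated dyes deals with that. I'm more interested in your reliance on a bath to change conditions inside a closed compartment. Where entry is restricted, the interior can stay untreated and its contents go unreported. People mapping chromosome contacts meet this when their DNA-cutting enzyme works poorly in thick fixed sections, possibly because it cannot diffuse far enough.

Your PBS faces the lysosomal membrane, and behind that, at pH 4.5–5, less than a tenth of EGFP fluoresces. Alexa 647 stays bright, so you could see ligand alone and wrongly decide that the receptor had recycled or been destroyed.

Take the second route. Fixation and a night in neutral buffer don't guarantee visible GFP, and permeabilization can reveal it, though the evidence is limited and leftover acid is only the suspected reason. Use 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Leave one dish unpermeabilized, keep the settings identical, and select compartments by dextran in both, since LAMP-1 also marks late endosomes.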